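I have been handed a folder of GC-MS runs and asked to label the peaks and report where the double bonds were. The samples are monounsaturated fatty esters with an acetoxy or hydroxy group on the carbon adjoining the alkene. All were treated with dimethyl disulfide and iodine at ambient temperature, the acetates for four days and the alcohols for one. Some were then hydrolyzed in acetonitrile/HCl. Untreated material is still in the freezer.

I need to sort these by sample history first, because hunting for ordinary adducts everywhere would miss most of the material. The acetates will largely have traded acetate for methylthio while staying unsaturated. I expect around 60% of these thioethers and only about a quarter tris(methylthio) compounds. The alcohols should show mainly normal bis adducts, unless they were hydrolyzed. In those runs the adduct will be gone and thioethers will lead again.

For each acetate, I will subtract 12 from its mass to find the thioethers, then add 94 to that for the tris products. If R and R′ are the masses of the groups flanking the three-carbon allylic unit, one thioether gives 86 + R and the other 86 + R′. Tris compounds give 60 + R and 60 + R′. Isomers overlap, so I must read across each peak.

Can this give me the original double bond? It gives only the allylic unit, since one precursor yields both isomers. I will hydrogenate frozen material over Adams' catalyst before any hydrolysis, acetylate, methylate and locate the oxygen by alpha cleavage. The double bond joined the unit's other two carbons.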